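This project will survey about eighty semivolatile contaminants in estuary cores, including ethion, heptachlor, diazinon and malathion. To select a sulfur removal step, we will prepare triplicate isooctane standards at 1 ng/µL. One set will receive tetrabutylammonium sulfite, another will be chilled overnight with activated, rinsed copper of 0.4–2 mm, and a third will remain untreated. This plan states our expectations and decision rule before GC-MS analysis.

We anticipate that the copper treatment will leave roughly 85–90% of each named pesticide. We will not assume the heavy losses associated with fine powder, because coarse granules are much gentler, probably owing to their smaller surface area. Recovery will be 100 times the treated response over the untreated response, each normalized to an internal standard added after cleanup. Granules will be our default unless sulfite performs better on the median and 10th percentile, which we do not expect. Because supporting evidence is narrow, adoption also requires confirmation in spiked core extracts.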